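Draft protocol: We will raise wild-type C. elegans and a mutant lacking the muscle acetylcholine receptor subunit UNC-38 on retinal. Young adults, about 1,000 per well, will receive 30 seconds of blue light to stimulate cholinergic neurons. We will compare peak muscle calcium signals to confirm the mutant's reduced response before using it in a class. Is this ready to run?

Comments: Downstream maxima can hide losses, as when a crippled bacterial kinase still drives its reporter fully. For that to happen, the remaining activity must suffice for a normal output. It can in vesicle-loading and priming mutants, probably helped by more excitable muscle, so those require fatigue scoring.

This strain's defect is in the receptor, and losing this subunit does give smaller responses in this assay. Peak height answers your question, and 30 seconds covers the wild-type rise. Run it as drafted.

1. Prepare at least three independent replicates, with the usual retinal-free wells.
2. Record a baseline, illuminate and subtract the blue-light offset.
3. Compare peak ΔF/F₀, expecting a lower value in the mutant.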